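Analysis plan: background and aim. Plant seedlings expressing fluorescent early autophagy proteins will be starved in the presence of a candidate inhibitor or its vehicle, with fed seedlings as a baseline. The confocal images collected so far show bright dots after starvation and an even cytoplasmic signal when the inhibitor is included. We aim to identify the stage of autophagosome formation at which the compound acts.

Before assigning a stage, we will fractionate tissue treated exactly as for imaging and measure early-protein membrane association and ATG8 lipidation separately. Protein scattered over tiny membranes can look soluble, so dot counts could place the block too early.

Cold, detergent-free sucrose homogenates will be cleared twice (1,600 × g, 15 minutes), sampled for totals, and centrifuged (137,000 × g, 20 minutes). Totals, supernatants and pellets will be immunoblotted for ATG12–ATG5 and ATG18, with PIP2;7 and UGPase as membrane and soluble markers. Within each experiment, the endpoint is the treated pellet's target/PIP2;7 ratio divided by the vehicle pellet's ratio.

ATG8–PE will be measured at about 30 minutes on 13% gels containing 6 M urea, and identified by its absence from an atg5 null.

Pellet depletion with steady totals will support impaired recruitment or retention. Persistence or accumulation with reduced ATG8–PE will suggest a block after association, at or before lipidation. Persistence of both will suggest defective assembly that spares lipidation. We will not infer phagophore localization from crude pellets.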